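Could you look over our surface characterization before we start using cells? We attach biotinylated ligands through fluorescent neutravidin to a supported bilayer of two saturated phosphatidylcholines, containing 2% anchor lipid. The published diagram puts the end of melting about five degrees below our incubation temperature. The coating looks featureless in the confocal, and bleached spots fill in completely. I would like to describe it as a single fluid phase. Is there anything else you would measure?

Yes. Above all, image the membrane by atomic force microscopy (AFM) both before and after adding neutravidin. Your diagram applies to bare lipid, and this close to melting, protein attachment can apparently create gel islands a few hundred nanometres across or smaller. Your confocal would easily miss them, and bleached spots would still refill through the surrounding liquid. Here is what I would do.

1. Make a short composition series around your recipe, including a reference that is well above its transition. Keep the support, anchor content and temperature identical, and use fluorescence to verify similar protein coverage.

2. At your incubation temperature, take AFM images roughly 3 µm across. Inject your usual neutravidin loading into the liquid cell, leave it for about an hour, and image again. If you have only one afternoon, spend it on this pair.

3. Give the labelled protein on every sample a short, uniform circular bleach. From the intensities, obtain the mobile fraction, R = (final − postbleach)/(prebleach − postbleach). From radius w and half-time t, obtain D = 0.224w²/t.

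4. Graph R and D against composition and find where D levels off. Full recovery at that level fits a single fluid phase. Full recovery with consistently slower diffusion points to obstacles. The slowing may be just a tenth or a fifth, so use replicate bilayers. If R drops too, the liquid is losing connectivity.

5. Test whether any new features are merely aggregated protein. Gel should be absent from the coated reference and should disappear reversibly with heating.

6. If a single phase is essential, move comfortably onto the plateau. Your present data justify saying that the ligands are mobile in connected fluid, with gel nanodomains not excluded.

Support for this effect is narrow, its mechanism is unknown, and the gel assignment rests on topography and mobility. Rely on the boundaries you measure yourself.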